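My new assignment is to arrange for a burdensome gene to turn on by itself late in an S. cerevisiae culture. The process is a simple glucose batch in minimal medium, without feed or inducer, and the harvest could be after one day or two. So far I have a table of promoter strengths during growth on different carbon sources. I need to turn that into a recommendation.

The table tempts me toward ADH2, but growth on ethanol cannot stand in for the period after glucose runs out. In a batch like mine, ADH2 can fall short of its ethanol level by a factor of about thirty. Reduced protein synthesis may penalise a late start, although the cause is unsettled.

I need promoters that are already rising during the shift. That means HXT7 first for a one-day harvest and SSA1 first for two days, with ADH2 kept as a comparator.

To check, I will build single-copy GFP fusions sharing a locus and terminator, and grow them in buffered production medium alongside TEF1 and GFP-free controls. Glucose and ethanol assays will locate the shift. I will take size-corrected cytometry readings from early growth to harvest, about four hours apart near depletion, looking for a quiet start and high absolute output.

Stress could make SSA1 leak, and its support is limited to a little fluorescence data. Stable GFP also lingers after transcription stops. My recommendation will therefore rest on titre and growth with the real gene behind the two leaders.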